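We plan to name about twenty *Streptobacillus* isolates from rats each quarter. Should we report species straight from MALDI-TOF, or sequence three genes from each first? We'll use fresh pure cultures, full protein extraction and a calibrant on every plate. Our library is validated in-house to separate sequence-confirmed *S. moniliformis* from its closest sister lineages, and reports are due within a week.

Poor spectra are what most people would fear, but fresh cultures, extraction and calibration cover that.

The other question with any identifying signature is whether something unexamined shares it. In inflamed mouse skin, cells bearing a neutrophil marker can also display several macrophage markers and get counted as macrophages. Similarly, a sparse library can reject distant streptobacilli yet give 2.0 or more to a sister species at about 89% genome identity. Both diagnostic PCRs can agree, so those results together prove only the genus. This varies among laboratories, and each should check its own library.

Yours has had exactly that check. The false match depends on close relatives having no entry to compete for it or never having been tried, and you have shown that yours separate. Report directly from MALDI-TOF under your validated acceptance criteria, without routine sequencing.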